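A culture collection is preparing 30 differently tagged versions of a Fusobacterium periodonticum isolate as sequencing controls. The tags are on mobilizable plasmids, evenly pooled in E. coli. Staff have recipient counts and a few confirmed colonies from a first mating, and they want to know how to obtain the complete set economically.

Rare, independent transfers follow Poisson statistics, so T transfers leave about 30 × exp(−T/30) tags missing. Setting this to 0.05 gives T ≈ 192. Since T equals recipients times efficiency, rates like those of untreated F. animalis, 10^-8 to 10^-7, demand 2 to 20 billion cells. Raising efficiency shrinks that requirement, so try giving recipients 12% ethanol for 15 minutes, washing before mating. In F. animalis, this can help about fourfold, unlike the customary 42°C shock. Single-strain evidence may not generalize, so compare ethanol, heat and nothing here, choosing by total transconjugants.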